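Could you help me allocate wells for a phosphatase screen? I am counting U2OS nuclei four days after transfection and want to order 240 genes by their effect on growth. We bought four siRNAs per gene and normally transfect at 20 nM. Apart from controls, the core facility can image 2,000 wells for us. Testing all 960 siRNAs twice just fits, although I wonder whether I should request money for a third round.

Your present budget should be enough. A third round would reproduce each sequence's off-target effects, which usually outweigh measurement noise. For a gene ranking, one mixed well can be as reproducible as the mean of four separate ones, so I suggest this plan.

1. Make one pool per phosphatase, with each siRNA at a final 5 nM.
2. Screen the pools in two independent transfections, using 480 wells.
3. Convert counts to log2(count + 1). Subtract the plate's library median and divide by 1.4826 times its median absolute deviation, provided most genes have little effect. Rank by the mean of the two scores.
4. Use the spare capacity for additional sequences, tested individually, best candidates first. Matching duplicates alone do not validate a gene.

Reports on pooling conflict, so reserve some wells to check it in U2OS. Score a subset both ways with equal replication, correlate each version with averaged siRNAs from another vendor, and bootstrap the difference over genes. Switch to singles only if they are clearly ahead.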